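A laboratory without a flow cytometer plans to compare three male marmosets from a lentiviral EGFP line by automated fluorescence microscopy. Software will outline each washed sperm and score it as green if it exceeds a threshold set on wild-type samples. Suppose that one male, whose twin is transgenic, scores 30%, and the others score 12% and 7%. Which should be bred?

**1. How do such percentages arise?**

The software converts continuous brightness into a yes or no. Sperm can brighten together as one population, so the score can reflect how much of that population crosses the threshold, without counting the sperm that carry the gene.

**2. Does seeing intact green sperm make the top male a safe choice?**

No. By flow cytometry, a non-carrier marmoset with a transgenic littermate can score around a third, even with debris and other cells excluded, while a transmitting founder can score under a tenth. Deposited EGFP and variable autofluorescence are both unproven explanations. A microscope also measures brightness, so begin by assuming the same risk, and check the images against DNA from the same ejaculate.

**3. What should determine the choice?**

Run transgene PCR on each male's sperm DNA, including host-gene, wild-type and diluted carrier controls. Then test cultured skin fibroblasts after freezing, thawing and at least 5 days of reculture, with a beta-actin control. This depletes the littermate cells that make blood and untreated skin misleading. Breed any male that is positive in both, even the one scoring 7%.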